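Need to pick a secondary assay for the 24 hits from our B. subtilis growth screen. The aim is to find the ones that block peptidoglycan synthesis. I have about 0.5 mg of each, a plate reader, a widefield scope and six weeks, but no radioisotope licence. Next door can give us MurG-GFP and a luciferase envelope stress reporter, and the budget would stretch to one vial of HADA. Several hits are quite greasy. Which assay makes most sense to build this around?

I'd build it around HADA labelling, with a membrane counterscreen. It reads peptidoglycan incorporation most directly, whereas greasy compounds can move MurG-GFP and trigger envelope stress reporters just by disturbing the membrane. Depolarisation alone can gather MurG into large foci, as vancomycin does, so those foci wouldn't identify your wall inhibitors.

1. In week one, make 10 mg/mL DMSO stocks, about 50 µL each, and measure MICs in 100 µL wells. Keep DMSO at or below 1% and check for precipitation.
2. In week two, test for depolarisation with about 1 µM DiSC3(5), using gramicidin as the positive control and cell-free wells to catch dye interference. Deprioritise rapid depolarisers, remembering that some also bind lipid II.
3. In weeks three and four, treat exponential cells at 2 times MIC for 10 minutes, then add 250 µM HADA for 5 minutes. Fix in cold 70% ethanol, wash, and measure septal fluorescence in the DAPI channel. Use 100 µL cultures and frozen aliquots to stretch the vial.
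4. Use the remaining time to repeat the best hits on three days across several doses.

Include vancomycin, DMSO, chloramphenicol and CCCP, because growth arrest and energy loss can also reduce labelling. Convincing hits cut HADA signal early, more than chloramphenicol does, while leaving the membrane polarised.

If imaging proves too slow, use the luciferase reporter to set priorities, but keep the negatives, since these promoters miss some classes of wall inhibitor.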